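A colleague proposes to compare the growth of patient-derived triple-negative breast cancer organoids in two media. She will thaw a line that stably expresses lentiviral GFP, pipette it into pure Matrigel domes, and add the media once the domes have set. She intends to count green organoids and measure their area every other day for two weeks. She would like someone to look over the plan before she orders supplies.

The combination of these organoids, a lentiviral reporter and Matrigel deserves a moment's thought, because there is one order of operations in which it fails. When vector is added to the medium over Matrigel that has already set, almost no organoids are labeled. That experiment calls for Matrigel mixed 1:1 with 0.5 wt% alginate microgels, which brings labeling to about nine in ten.

Her line, however, comes out of the freezer with the reporter in it. Matrigel interferes with getting vector to cells, and it does not stop them from expressing a gene they already carry. No vector has to cross her domes at any point, so the composite would cost her three nights of preparation with no gain in labeling. She is also seeding by hand, for which pure Matrigel is an appropriate gel.

The plan is sound as written. She should order her usual Matrigel, seed both groups at the same density, and image them with the same settings on her proposed schedule.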